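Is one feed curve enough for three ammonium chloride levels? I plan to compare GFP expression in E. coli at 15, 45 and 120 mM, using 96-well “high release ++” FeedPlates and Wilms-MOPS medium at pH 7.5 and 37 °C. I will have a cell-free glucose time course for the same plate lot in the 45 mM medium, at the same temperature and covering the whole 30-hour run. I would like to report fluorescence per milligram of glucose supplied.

A curve like yours arises as glucose crystals embedded in silicone dissolve into the well, giving an early burst followed by a steady rise. Sharing it between media works when their differences leave that delivery unchanged.

Sharing goes wrong with the standard silicone. In standard 96-well plates containing cell-free Wilms-MOPS at pH 7.5 and 37 °C, ammonium lowers measurable delivery, reaching about half above roughly 20 mM. A series spanning that concentration would need separate curves.

Your plates are high release ++, however. In Wilms-MOPS, that formulation is almost unaffected by ammonium, pH or osmolality, so neither the extra nitrogen nor the extra salt matters to the feed. Your time course will also come from your own plates and medium.

Fit it to m = v × t + m0, with m as glucose per well, v as the hourly rate and m0 as the burst. Keep your fitted intercept, because the standard plate's 0.9 mg is too small for this silicone. Evaluate the line at t = 30 hours and divide all three groups' fluorescence by that mass.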